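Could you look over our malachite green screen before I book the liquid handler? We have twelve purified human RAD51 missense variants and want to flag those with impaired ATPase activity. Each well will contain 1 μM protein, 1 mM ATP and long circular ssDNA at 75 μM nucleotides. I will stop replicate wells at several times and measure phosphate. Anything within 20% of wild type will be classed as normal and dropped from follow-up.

Change the DNA concentration before you drop anything. You have 75 nucleotides per protomer, whereas human RAD51 runs fastest near 3 and loses activity beyond its optimum. Your reference could be slowed enough for a variant with a nearly twofold defect to pass.

1. Give every protein eight DNA concentrations: 0, 1, 2, 3, 4, 6, 10 and 30 μM nucleotides. Keep protein and ATP as planned.

2. Subtract protein-free blanks, take the linear phosphate slopes and confirm where wild type peaks in your buffer.

3. Apply your cutoff at that ratio to variants that also peak there. If their maximum is low and further DNA does not help, weak binding is an unlikely explanation.

4. Flag separately any variant that needs more DNA to peak. Verify its concentration, then test its binding by another method.

5. Before clearing the rest, vary ATP from 5 μM to 1 mM at the shared optimum, since saturating ATP conceals Km changes.

Evidence on how often masking occurs is thin, but your 30 μM wells will help show which variants are susceptible.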